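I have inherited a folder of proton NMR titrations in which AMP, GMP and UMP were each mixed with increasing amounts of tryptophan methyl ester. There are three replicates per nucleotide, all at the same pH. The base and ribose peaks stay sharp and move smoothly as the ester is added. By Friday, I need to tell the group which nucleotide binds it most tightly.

Choosing one peak per nucleotide could decide my answer, because protons on one molecule can give very different Kd values. I'll fit each separately first, checking whether extreme values come from small or nearly straight curves. Then I'll rank by one shared Kd per nucleotide, which favors the larger shifts, and show the individual values alongside. If large, saturating shifts conflict, I'll report them separately. I'll only claim an order that survives dropping each proton in turn. Pooling hasn't been validated for amino acid–nucleotide binding, so I'll also request confirmation by another technique.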